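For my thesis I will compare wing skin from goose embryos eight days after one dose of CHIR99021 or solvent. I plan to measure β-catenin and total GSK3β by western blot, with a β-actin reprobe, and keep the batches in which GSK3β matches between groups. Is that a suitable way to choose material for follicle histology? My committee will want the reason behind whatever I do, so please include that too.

Your eight-day harvest falls within the period, four to twelve days after dosing, when CHIR99021 lowers the total GSK3β signal in embryonic goose skin. Selecting for matching bands could throw out the batches that responded.

You can tell your committee that the fall occurs but its cause is unknown. There might be less GSK3β per cell, or the restructured skin might contain different proportions of cells. Neither explanation has been shown. The signal later returns to normal or overshoots, so don't turn the fall into a requirement.

Blot replicates of both groups at your dose, and normalize GSK3β and β-catenin individually to β-actin. A total-protein stain will show whether actin is stable. Then try higher β-catenin as your selection rule. The reasoning here is well established: GSK3 tags β-catenin for degradation, and inhibiting it spares the protein. You still need to confirm that the rise clears the variation among your solvent controls. If it is borderline, probe LEF1 and c-Myc.

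Choose histology material by that downstream response, regardless of its GSK3β level.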